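Fly larvae expressing an inactivated nerve toxin can show weakened attraction to pheromone, possibly because the protein is indirectly harmful. When they serve as the normal standard for larvae whose neurons are truly silenced, the total deficit is understated.

In worm embryos, the tracer dextran unexpectedly builds up around the division spindle, by an unknown mechanism. A protein that also concentrates there can appear evenly spread once its signal is divided by dextran's. Neither standard is the bystander it seems.

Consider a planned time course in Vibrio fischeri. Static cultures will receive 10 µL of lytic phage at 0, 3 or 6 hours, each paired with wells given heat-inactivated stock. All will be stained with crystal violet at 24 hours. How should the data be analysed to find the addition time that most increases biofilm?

Each point will be scaled to a reference that has itself been treated. Any response in that reference is divided out, and unequal responses can reorder the points. Heated stock occupies the position of the inactive toxin and the dextran, so a real peak could be flattened or misplaced.

In Shewanella, such stock can inexplicably increase biofilm, obscuring stimulation and exaggerating removal. Evidence across laboratories is mixed, and this host needs its own test.

At every addition time, include wells given 10 µL of plain medium. Divide the blank-corrected live and heated means by the matching medium mean, and plot two curves. Choose the time from the live curve, and report the heated curve as a separate treatment.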